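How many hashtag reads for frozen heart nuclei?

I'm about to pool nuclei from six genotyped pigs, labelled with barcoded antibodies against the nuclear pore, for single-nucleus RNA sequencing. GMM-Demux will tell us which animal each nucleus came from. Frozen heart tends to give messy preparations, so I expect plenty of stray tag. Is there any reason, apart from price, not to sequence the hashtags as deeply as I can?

Yes, you might lose good nuclei. GMM-Demux and HTODemux have an optimal depth on CellPlex-tagged lung tumour cells, above which they increasingly report singlets as doublets. Testing tags one by one may let background become a second positive at depth, or default thresholds may simply fail in high-background libraries. Whether your hashed nuclei behave that way is something to measure, especially as a messy preparation could also gain from extra reads.

Do a modest run first, aiming at around 100 tag counts per nucleus. Make subsets containing 1%, 10%, 50% and 100% of the reads, and give the same barcodes to GMM-Demux and either deMULTIplex2 or CellBouncer's demux_tags. Look for GMM-Demux adding doublets after the other has stabilised, then see whether those nuclei carry just one pig's genotype.

Audit the alternative too, for mixed-genotype droplets called singlets and for good nuclei left unassigned. Don't grab just any caller, as default hashedDrops can leave almost all singlets unassigned in noisy data, and hashSolo can miss most doublets.

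Go with the caller that passes, and book a second run only if correct assignments are still rising at 100%.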